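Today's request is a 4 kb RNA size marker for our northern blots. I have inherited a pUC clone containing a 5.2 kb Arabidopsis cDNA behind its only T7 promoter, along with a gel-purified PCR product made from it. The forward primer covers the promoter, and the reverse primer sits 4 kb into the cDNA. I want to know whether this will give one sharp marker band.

I will transcribe the PCR product as it is, because everything downstream of its promoter is cDNA. Long T7 templates need redesign when they run through a pUC origin, where about half the polymerases can stop. My reverse primer lies inside the insert, so the origin was never copied into this template.

I will run a small reaction, treat it with DNase, and compare it with an RNA ladder on a denaturing gel, since any cDNA might contain its own stops. If I see one band at 4 kb, I will scale up.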